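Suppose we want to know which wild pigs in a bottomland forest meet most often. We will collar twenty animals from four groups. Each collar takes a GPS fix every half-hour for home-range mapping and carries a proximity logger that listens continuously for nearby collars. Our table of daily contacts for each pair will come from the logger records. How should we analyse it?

Pigs, half-hourly fixes and contact rates should make you pause. When contacts are calculated from GPS, we often interpolate each animal's track to catch meetings between fixes. In one wild pig population, and perhaps others, doing so reveals more pairs while reducing the rates of some animals in the same group. That is why a GPS contact analysis should compare raw and interpolated rates for every pair.

But look at where our contacts come from. One collar detects another by radio. We predict no positions to obtain that record, so interpolation has no opportunity to remove it. Whatever we do with the GPS tracks for our maps, the contact table stays the same.

We can therefore treat these as ordinary logger data. Calibrate the detection distance before deployment and synchronise the clocks. Merge the two collars' records for each pair so that a meeting counts once, and apply one rule for joining briefly interrupted detections. Then divide each pair's contacts by the days both loggers were working, and rank the pairs on that rate.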